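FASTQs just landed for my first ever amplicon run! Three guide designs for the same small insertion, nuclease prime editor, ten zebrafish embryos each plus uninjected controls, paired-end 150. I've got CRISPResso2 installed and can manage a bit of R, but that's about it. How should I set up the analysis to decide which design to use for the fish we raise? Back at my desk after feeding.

Choose by exact insertions as a percentage of all aligned reads per embryo, since percentages of edited reads can flatter a weak guide.

Run CRISPRessoBatch with both FASTQs per embryo, supplying the wild-type amplicon (-a), spacer without PAM (-g) and intended edited amplicon (-e). Set -w 20, and try one control first to check that reads merge, which needs an edited amplicon under about 280 bases.

In R, use the allele frequency tables to count reads matching the insert and about 20 bases either side exactly, allowing for SNPs seen in controls. The HDR assignment alone can include imperfect insertions.

Drop embryos below about 1,000 reads, check that controls are near zero, and plot every embryo by design. Raise the design with the best median, breaking ties on survival, then fewer scaffold insertions.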